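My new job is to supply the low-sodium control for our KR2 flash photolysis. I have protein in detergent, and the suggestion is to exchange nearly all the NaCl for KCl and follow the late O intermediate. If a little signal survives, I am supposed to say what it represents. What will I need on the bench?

My instinct would be to blame leftover sodium, but the swap also adds potassium. With KR2 in detergent at pH 7.2 and 1 mM NaCl, O hardly shows, and including 110 mM KCl brings out a small signal. Labs get differing results here, so I need to see how our protein behaves.

Why would KCl do that? Probably potassium is a weak substrate, though the extra salt might just strengthen a faint sodium-dependent signal. I don't have to settle this, because both explanations call for the same control.

I need 1 mM NaCl in 50 mM Tris-HCl, pH 7.2, with and without 110 mM KCl, at equal protein concentration and flash energy. Subtracting the O amplitudes gives me the KCl-dependent part. I can also try 110 mM N-methyl-D-glucamine chloride, whose cation isn't transported. A repeatable excess in KCl over that sample would suggest the cation's identity matters.

Naming the pumped ion is a job for transport recordings. I'll make up the matched pair first.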